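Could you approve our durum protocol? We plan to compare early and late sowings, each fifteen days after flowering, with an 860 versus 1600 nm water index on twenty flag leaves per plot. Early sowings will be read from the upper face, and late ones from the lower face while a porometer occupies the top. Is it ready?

Your groups differ in how they are read as well as how they are grown. When a score responds to such an extra difference, it misassigns the credit. In fine-resolution microscopy, for instance, a more plentiful protein can seem better aligned with a marker, probably because its image is less noisy.

Your extra difference is face, and it will make late sowing look wetter than it should. Wheat's lower face reflects more near-infrared and less 1600 nm light, probably because of structure or composition, since the strong water bands lean the other way.

So move the porometer and read one face throughout. If you must mix faces, test your index on both sides of the same leaves, or use PROSPECT-modelled water thickness, which has no detectable face bias.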